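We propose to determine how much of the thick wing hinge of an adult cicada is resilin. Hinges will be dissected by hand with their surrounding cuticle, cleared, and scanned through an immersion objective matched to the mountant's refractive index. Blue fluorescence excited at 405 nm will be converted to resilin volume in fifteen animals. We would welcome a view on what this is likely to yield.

Distorted depth is the obvious concern with thick specimens, but your matched immersion objective deals with that.

My concern is that the measurement treats the surroundings as optically silent. Whatever they emit within the detection band becomes part of the answer. In gels of silk and tissue matrix, for instance, the matrix's own fluorescence falls when crosslinking reagents are added, possibly through oxidation, and makes the fluorescent crosslinks seem fewer.

Your background would push the other way. Chitinous cuticle emits blue light at 405 nm excitation, and in the energy stores of adult froghoppers and planthoppers, confocal autofluorescence cannot adequately tell it from resilin. I therefore suspect an overestimate in cicadas, making the hinge seem more rubbery than it is, though I cannot say by how much.

Please add a pilot using the remedy from those insects. Stain overnight before clearing, with 0.01 mg/ml Acridine Orange in PBS plus 1% Triton X-100. Take resilin from 488 nm excitation and 520–580 nm emission, reserving 405 nm and 410–465 nm for cuticle. Because the dye is not chemically specific, first photograph each hinge under wide-field ultraviolet. If the method transfers, the stain should coincide with the resilin seen there, and you can proceed with all fifteen.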